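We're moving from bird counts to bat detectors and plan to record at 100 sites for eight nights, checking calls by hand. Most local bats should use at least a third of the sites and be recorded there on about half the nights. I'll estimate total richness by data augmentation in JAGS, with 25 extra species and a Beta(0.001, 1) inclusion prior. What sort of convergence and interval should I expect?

Automated recording gives you so much coverage that the model will be counting hidden things with almost nowhere left to hide. That sounds easy, but a simulation mixes well only if it can pass readily between possible answers. When the only route runs through a rare state, it stays put for long stretches.

For you, the answers are the observed bat count, that count plus one, and so on. Dropping a hypothetical bat requires it first to be absent from all 100 sites. Whether this bottleneck really causes the slow mixing hasn't been tested, but your design has the ingredients. Chains might lodge at different totals, making good recordings look inadequate, or all lodge at the observed count, making the interval look more secure than the run can show.

Expect an estimate near your species list, and be ready for a bad R-hat. In JAGS with that prior, values from above 1.5 to infinity turn up when almost no species were missed, because the inclusion indicators so seldom change. It doesn't happen in every fit, and the hyperparameters usually converge. Sparse data generally avoid it, but yield wide estimates that are often too high.

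Use a pilot fit to confirm that the average chance of missing a species is tiny, quiet bats included. Initialise the chains with, say, 0, 12 and 25 extra species switched on. Check hyperparameter convergence by itself, then plot richness chain by chain. If flat lines persist, say so when you give the estimate, since a longer run may leave them just as flat.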